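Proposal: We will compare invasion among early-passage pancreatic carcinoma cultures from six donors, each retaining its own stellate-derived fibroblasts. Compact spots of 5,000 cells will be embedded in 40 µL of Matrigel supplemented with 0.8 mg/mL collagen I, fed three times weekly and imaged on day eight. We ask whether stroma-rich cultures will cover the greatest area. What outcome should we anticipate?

Review: The cultures being compared differ in their capacity to move the substrate itself. Cells anchored to a pliable mesh can bunch it up, so the samples with the most pulling power may appear to have spread least.

In head and neck tumour cultures prepared this way, the gel commonly collapses after about five days, probably because collagen activates fibroblasts that then drag on it. I suspect the same here, although the timing could differ. Your stroma-rich samples might give the smallest areas, and you would wrongly infer that stroma restrains invasion. Daily images of the gel boundary in a pilot, with and without collagen, should reveal whether this happens.

I recommend separating the choice of a durable gel from the choice of an invasive stimulus. Omit collagen I, which can destroy the gel before your endpoint, and use 4 mg/mL Matrigel alone. Try complete endothelial growth medium combined 1:1 with fibroblast-conditioned medium, using the same batch for all donors. That recipe comes from head and neck work, so verify in every pancreatic isolate that it yields invasion and an intact gel on day eight.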